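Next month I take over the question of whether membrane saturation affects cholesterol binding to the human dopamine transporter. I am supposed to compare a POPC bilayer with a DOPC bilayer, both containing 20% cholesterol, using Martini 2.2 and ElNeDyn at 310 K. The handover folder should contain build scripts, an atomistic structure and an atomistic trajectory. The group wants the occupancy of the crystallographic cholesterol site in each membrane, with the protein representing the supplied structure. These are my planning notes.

The decision that matters most is how I treat Y274. When monoamine transporters are simulated in Martini 2.2 with ElNeDyn alone, this core-facing tyrosine swings out into the membrane, and cholesterol binding at the site changes considerably. If I simply used the default scripts, I could not tell a direct lipid effect from a difference in how long the ring spent outside. I will hold it inward.

First, I will map the atomistic structure to beads and pick a core backbone bead that the ring points toward. Its distance from the outermost tyrosine bead is x, and the mapped value is x₀.

Second, I will measure that distance through the atomistic trajectory and calculate its standard deviation, σ.

Third, I will try the potential V = ½k(x − x₀)². Because it acts within the protein, the transporter can still tilt and diffuse in either bilayer. My starting stiffness is k ≈ RT/σ². RT is about 2.58 kJ/mol, so a σ of 0.05 nm would call for roughly 1000 kJ/mol/nm².

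Fourth, I will switch it on at the start of equilibration and leave it on through production, with identical settings in both membranes.

Fifth, I will plot x over each entire run. Backbone deviation will not tell me where the ring points. If it escapes, I will adjust the restraint and rerun, judging only by orientation and never by whether I like the occupancy.

Sixth, I will run both membranes without the restraint, using the same definition of a filled site. I cannot predict the direction or exact size of the difference, so I have no correction factor to substitute for those runs.

I will hand the group four occupancies, two per membrane, and use the restrained pair to answer their question about the core-facing structure.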